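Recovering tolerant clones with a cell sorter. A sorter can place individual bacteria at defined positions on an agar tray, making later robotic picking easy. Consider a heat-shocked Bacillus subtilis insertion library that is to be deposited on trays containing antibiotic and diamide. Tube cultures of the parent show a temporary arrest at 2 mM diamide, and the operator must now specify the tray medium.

Titrate diamide on the trays themselves, starting near one tenth of the tube concentration. Sort identically treated cells onto fresh agar containing 0, 50, 100, 200, 300 and 400 µM, and adopt the level that suppresses weak background growth yet leaves distinct colonies at 40 hours. Half the useful dose may be leaky, and twice it may permit nothing.

Tube cultures overstate what one cell can withstand, probably because the population depletes diamide, whereas surrounding agar continually replaces it. The range is provisional for sorted cells, so recheck it whenever spacing or pretreatment changes.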